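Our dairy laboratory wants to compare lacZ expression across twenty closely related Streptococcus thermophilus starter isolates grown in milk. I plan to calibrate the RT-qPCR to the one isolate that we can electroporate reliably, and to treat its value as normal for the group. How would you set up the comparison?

Start by comparing restriction-modification systems across the assemblies. In CC17 group B Streptococcus, the easily transformed BM110 is unusually low in nanR mRNA because it lacks SagCOH1II, a system common in that lineage that blocks plasmids and raises nanR through methylation. A similar bias in dairy streptococci is unproven, but check before calling your isolate normal.

If all twenty share the same active systems, keep your calibrator. If they differ, compare normalized lacZ between carriers and noncarriers at the same growth stage in milk, and start with a reference that has the majority's systems.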